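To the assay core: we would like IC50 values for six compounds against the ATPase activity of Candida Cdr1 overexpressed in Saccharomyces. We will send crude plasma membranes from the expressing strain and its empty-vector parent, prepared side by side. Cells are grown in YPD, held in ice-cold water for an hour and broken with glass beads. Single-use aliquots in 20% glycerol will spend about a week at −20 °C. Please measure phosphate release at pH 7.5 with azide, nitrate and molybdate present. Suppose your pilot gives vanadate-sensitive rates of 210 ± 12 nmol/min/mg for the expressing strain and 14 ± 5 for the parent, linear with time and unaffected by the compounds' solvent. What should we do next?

Start with the two rates. The expressing membranes give 210 nmol/min/mg and the parent gives 14, so about 196, or 93% of the vanadate-sensitive signal, goes with Cdr1 expression. That difference dwarfs the scatter and leaves plenty of room to follow an inhibition curve.

Could another enzyme be responsible? Vanadate also inhibits the proton pump Pma1, which is abundant in these membranes. However, pH 7.5 is well above its optimum, and the hour without glucose should leave it in its less active state. Azide, nitrate and molybdate suppress mitochondrial, vacuolar and phosphatase contributions. Most persuasively, the parent was prepared alongside and shows very little activity, so further purification would buy us little.

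Could the handling have harmed Cdr1? Cold starvation or a week at −20 °C might cost some activity, but the pilot shows that ample activity survives, and a modest loss of active enzyme would not ordinarily shift an IC50. Single-use aliquots avoid repeated thawing. Linearity argues against decay or substrate exhaustion during the reaction, and the solvent has already been cleared.

What the pilot has not seen is the compounds themselves. A colored or poorly soluble compound could distort the phosphate reading and imitate or conceal inhibition. Hydrophobic compounds also partition into membranes, so their apparent potency belongs to a stated protein concentration, as it does to a stated ATP concentration.

We should go ahead with the six IC50 measurements, keeping your preparation and the pilot conditions unchanged. Run about ten concentrations in triplicate, with and without vanadate, subtract the matched parent rate, and fit activity relative to solvent controls. Report any curve that never reaches half inhibition as exceeding the highest dose. My one added check is a phosphate standard containing each compound at its top concentration. I am confident that this assay reports Cdr1, though whether these compounds inhibit it remains to be seen.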